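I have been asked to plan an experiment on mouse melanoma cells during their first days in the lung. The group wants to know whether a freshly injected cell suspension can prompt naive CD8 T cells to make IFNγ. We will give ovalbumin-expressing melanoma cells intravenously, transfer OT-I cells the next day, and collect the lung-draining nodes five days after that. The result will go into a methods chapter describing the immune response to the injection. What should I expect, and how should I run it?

A next-day transfer makes me pause, because it can mislead when the question concerns established tumors. Small, established melanoma nodules in mouse lung can activate naive CD8 T cells yet yield few IFNγ producers in the draining nodes, even when those nodes are tumor-free. Labs differ on this, so anyone making that kind of claim should check their own model with a day 7 transfer and a noninvasive line.

Our chapter, though, is about the freshly injected cells themselves. Day 1 is exactly the period we want to describe, and a later transfer would answer another question.

These are my steps.

1. I will inject 4 × 10^5 tumor cells intravenously and leave a control group unchallenged.
2. One day later, I will give both groups 2 × 10^6 dye-labeled naive OT-I cells.
3. At 24 hours after transfer, I will stain node cells from some mice for CD69 to see whether the T cells met antigen.
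4. At five days, I will collect nodes from parallel mice and incubate the cells for five hours with secretion inhibitors and dendritic cells pulsed with 1 μg/mL cognate peptide.
5. I will score dye dilution and intracellular IFNγ separately among the transferred cells, since recognition does not guarantee function.

T cells transferred this early can respond well, so I expect division and IFNγ in the injected mice, with little of either in the controls. If there is no division, I will look into antigen supply. If IFNγ is missing, I will validate the assay in immunized mice before interpreting it.

Dying injected cells might help drive the early response, but that is unproven, and it would still be part of the response to injection that we are describing. I will go ahead with the day 1 transfer as planned.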